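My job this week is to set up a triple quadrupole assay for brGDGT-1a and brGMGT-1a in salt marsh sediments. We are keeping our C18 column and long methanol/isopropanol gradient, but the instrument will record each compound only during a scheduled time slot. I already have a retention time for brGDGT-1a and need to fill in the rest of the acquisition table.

Anything outside my slot will go unrecorded, so I cannot borrow the early elution of bridged isoprenoids. I should allow for brGMGT-1a arriving as two peaks, around 0.4 and 0.7 minutes behind brGDGT-1a. That timing comes from just one method, so I will first monitor precursor m/z 1020.0 throughout a run of a characterised extract. Product ion scans should distinguish brGDGT-1b, which shares the mass but readily loses an entire alkyl chain. Then I will schedule a slot covering brGDGT-1a and both confirmed peaks, with room for drift.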